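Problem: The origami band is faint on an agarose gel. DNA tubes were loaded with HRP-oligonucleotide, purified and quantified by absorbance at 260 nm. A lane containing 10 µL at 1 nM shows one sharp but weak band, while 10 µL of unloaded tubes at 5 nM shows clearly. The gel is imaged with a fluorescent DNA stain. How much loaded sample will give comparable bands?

Load 10 µL at 5 nM, concentrating the sample if necessary, and check the new image.

Matching by DNA concentration becomes unreliable when the signal comes from HRP catalysis. Loaded origami can be several times less or more active than free enzyme, and labs' findings disagree, so colour assays need your own comparison with free conjugate in the intended buffer and substrate.

This gel uses a DNA stain. Both absorbance and band brightness track DNA, regardless of enzyme turnover, so loading equal amounts of origami is the right fix.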